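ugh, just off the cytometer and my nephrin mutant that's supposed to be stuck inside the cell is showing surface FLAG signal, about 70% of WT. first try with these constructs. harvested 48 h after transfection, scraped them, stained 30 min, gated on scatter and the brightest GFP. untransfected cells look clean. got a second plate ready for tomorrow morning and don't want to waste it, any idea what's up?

My bet is that scraping tore the membranes and let antibody reach internal FLAG. Untransfected cells would still look clean.

Tomorrow, lift gently with PBS plus 2 to 5 mM EDTA, avoiding trypsin, which can cut FLAG. Stain unfixed on ice for 30 minutes without detergent, and exclude leaky cells with DAPI or another viability dye. Scrape a small portion for comparison.

The next suspect is your brightest GFP gate, since heavy overexpression can overwhelm ER retention. Compare mutant and WT in matched low, medium and high GFP gates, which you can do on today's files now.

If the signal persists in intact, modest expressers, the mutant may really reach the surface. Check by staining live, attached cells and imaging. If it does and you're using a HEK293 production line, retest in podocytes before calling its trafficking normal, since production cells may fold marginal proteins better.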